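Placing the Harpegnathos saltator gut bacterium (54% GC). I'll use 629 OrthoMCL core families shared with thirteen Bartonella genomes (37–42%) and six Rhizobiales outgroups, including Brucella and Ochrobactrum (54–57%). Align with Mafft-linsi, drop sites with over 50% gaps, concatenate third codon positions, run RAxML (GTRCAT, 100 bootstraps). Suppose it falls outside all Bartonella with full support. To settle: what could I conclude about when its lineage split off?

The reading depends on what third codon positions record at this depth. Most changes there are synonymous, so across Rhizobiales genera these sites are likely to be largely saturated, retaining little history. They also follow genomic base composition more strongly than other coding positions. As a rough estimate, third-position GC will be 25–35% in Bartonella and 55–70% in the ant bacterium and outgroups.

GTRCAT allows rates to differ among sites but assumes one base composition throughout the tree. It will therefore tend to treat shared AT richness as shared ancestry, grouping the thirteen Bartonella and drawing the ant bacterium towards the outgroups. For this to change the answer, the compositional signal need only outweigh the surviving historical signal. With a gap of roughly 30 percentage points at saturated sites, that is likely. The same topology could emerge whether the bacterium diverged early or arose among the sampled Bartonella and retained or regained higher GC.

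Full support does not separate these possibilities. Bootstrapping measures how consistently the columns favour a tree, and a bias shared across 629 families is very consistent. Removing gappy sites leaves that bias intact.

The proposed tree therefore would not establish that the lineage split off before the sampled Bartonella diversified, although that may be true, and it would supply no date. The better analysis uses the amino acid alignments with a site-heterogeneous model, such as LG+C60 or PhyloBayes CAT-GTR, which is distinct from RAxML's CAT. Because GC also affects protein composition, the placement should be checked with Dayhoff recoding or removal of the most biased sites, and with RY-coded first and second positions. If it persists, the conclusion is that the lineage diverged before the common ancestor of those thirteen genomes. An absolute age would additionally require a calibrated clock.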